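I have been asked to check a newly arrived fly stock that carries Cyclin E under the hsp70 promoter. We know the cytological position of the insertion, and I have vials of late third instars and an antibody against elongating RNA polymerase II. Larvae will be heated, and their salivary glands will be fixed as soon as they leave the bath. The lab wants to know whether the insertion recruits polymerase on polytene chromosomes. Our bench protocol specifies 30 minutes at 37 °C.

Is there any reason to change the temperature? I would change it if I were using this stock to start S phase in all the gland nuclei together. After 37 °C, nuclei begin replicating late and at scattered times, probably because cells recover unevenly from the general shutdown of transcription. For that job I would give larvae close to pupation 30 minutes at 35 °C and dissect 70–90 minutes later.

These glands, however, are fixed straight from the bath. There is no recovery period in which cells could drift apart, and I am not measuring entry into replication. Heat shock promoters are strongly active at 37 °C even while most other genes are repressed, so the usual treatment produces just the state I need to see.

I will follow the bench protocol, heating for 30 minutes at 37 °C and then dissecting, fixing, squashing and staining. The native heat shock puffs will show whether the treatment worked. I will compare the insertion site with the same position in unheated siblings and in heated larvae lacking the transgene.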